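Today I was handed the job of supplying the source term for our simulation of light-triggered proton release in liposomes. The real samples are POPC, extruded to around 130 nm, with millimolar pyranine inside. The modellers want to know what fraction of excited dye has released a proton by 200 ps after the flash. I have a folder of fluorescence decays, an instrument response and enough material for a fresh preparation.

Ignoring recombination, I need f = 1 − exp(−kt), so everything rests on k. My instinct is to borrow 9 ns⁻¹ from water, given the roomy interior and very soluble dye. But that assumes the dye is evenly spread. It faces tens of millimolar inner-leaflet lipid, and interaction with that lipid probably explains why enclosure can nearly halve the rate. Taking 5 ns⁻¹ gives f ≈ 0.63, whereas the water value gives 0.83.

The lower rate is only lightly supported, so I should extract our own. First I need to know whether these samples were gel-filtered just before recording, because dye left outside would conceal the slowdown. If nobody knows, I will filter a new batch and run free dye beside it at identical buffer and pH. I will fit the early 440–470 nm decay, convolved with the instrument response, letting k move from 5 within 2–12 ns⁻¹.

I will label the result an effective rate for enclosed dye. If the modellers also want surface transfer, that needs a lipid-tethered probe.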